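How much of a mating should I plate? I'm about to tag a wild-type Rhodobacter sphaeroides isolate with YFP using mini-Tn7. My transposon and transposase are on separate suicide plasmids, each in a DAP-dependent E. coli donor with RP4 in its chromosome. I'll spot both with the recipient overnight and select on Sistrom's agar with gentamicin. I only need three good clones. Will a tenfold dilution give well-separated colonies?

What stands out is wild-type R. sphaeroides with only two donors. That combination can yield nothing, even undiluted. Add a DAP-dependent helper strain carrying pEVS104, which improves recovery even though your donors already have RP4. Select without DAP, plating dilutions and all the concentrated remainder.

For a substantial boost, preload your isolate with a pBBR1 plasmid constitutively expressing tnsABCD, as transposase supply is probably limiting. Keep it selected before mating, and afterwards drop selection and screen for loss of its marker. This hasn't been widely tested, so a parallel helper-free mating is a useful check.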